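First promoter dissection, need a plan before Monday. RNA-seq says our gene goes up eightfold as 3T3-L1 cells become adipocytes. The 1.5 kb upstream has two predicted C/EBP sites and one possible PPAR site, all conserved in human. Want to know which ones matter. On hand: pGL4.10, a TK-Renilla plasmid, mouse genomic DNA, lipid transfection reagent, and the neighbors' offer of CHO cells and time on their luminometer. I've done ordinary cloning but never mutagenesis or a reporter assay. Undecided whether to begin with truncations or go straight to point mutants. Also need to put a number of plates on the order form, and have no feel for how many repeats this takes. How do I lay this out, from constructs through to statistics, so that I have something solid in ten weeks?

Go straight to point mutants, since you have three conserved candidates. Truncations are the fallback if those explain nothing. Map the sites in CHO with added factors, then confirm in 3T3-L1, because CHO can't tell you what happens during differentiation.

- In weeks 1 to 3, clone the 1.5 kb, including the transcription start but not the ATG, into pGL4.10. Make three single mutants, a C/EBP double and a triple, since the sites may be redundant. Change three or four core bases using a back-to-back primer kit, or buy them synthesized, and sequence everything.
- Order now a dual-luciferase kit, C/EBPα, PPARγ2 and RXRα expression plasmids, rosiglitazone and a PPRE reporter as a positive control.
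- In week 4, pilot wild type in CHO. Per 24-well, use 250 ng reporter, 10 ng Renilla and 50 ng of each factor, equalizing DNA with empty vector. Add 1 µM rosiglitazone to PPARγ wells the next day and read at 48 hours.
- In weeks 5 to 7, test all six constructs plus empty pGL4.10 with no factor, C/EBPα, or PPARγ/RXRα. Triplicates make 63 wells, or three plates with controls. Do four runs on separate days.
- In weeks 7 to 10, compare wild type and the informative mutants in preadipocytes and day 4 to 6 adipocytes. Start differentiating batches by week 5. Adipocytes lipofect poorly, so borrow an electroporator, or make stable pools early with a cotransfected selection marker.

Order 40 24-well plates, ten white 96-well plates and reagent for 1,000 assays, which allows for failures.

For statistics, average the triplicate firefly/Renilla ratios and treat each day as one replicate. Analyze log fold induction by ANOVA with day as a block, using Dunnett's test against wild type. Watch raw Renilla too, as the factors can shift it.

Before cloning, check published 3T3-L1 PPARγ and C/EBP ChIP-seq tracks. Much of their binding is distal, so if wild type doesn't respond, a nearby peak is the next fragment to test.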